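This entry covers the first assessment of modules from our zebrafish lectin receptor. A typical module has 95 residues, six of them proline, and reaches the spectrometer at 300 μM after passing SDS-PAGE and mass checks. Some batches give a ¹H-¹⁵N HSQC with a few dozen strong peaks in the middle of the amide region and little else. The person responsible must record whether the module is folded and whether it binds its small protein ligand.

1. Repeat the spectrum at about 20 μM, raising CHAPS gradually from zero to about 10 mM, before recording "unfolded." Folded modules that aggregate lose their core peaks through slow tumbling, yet still pass our purity checks.
2. Keep pH and temperature steady, extend acquisition and inspect weak contours. Halving concentration takes four times the scans for equal sensitivity.
3. Count all peaks and dispersed peaks each time. Adopt the mildest condition nearing residues minus prolines minus one, here 88. Retain batches that gain many dispersed peaks, because they are probably folded.
4. Check size by light scattering, because these starting conditions rest on limited experience.
5. Test binding without CHAPS, which may interfere. Add a small excess of unlabeled module to ¹⁵N ligand and follow peak heights and positions, since binding to aggregates can erase signals.
6. Run a nonbinding module and compare affinities of constructs with and without the test module, because aggregates can bind indiscriminately.
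7. Turn to disulfides, cofactors and boundaries if a sharp, almost complete set stays central throughout, as that favors disorder.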